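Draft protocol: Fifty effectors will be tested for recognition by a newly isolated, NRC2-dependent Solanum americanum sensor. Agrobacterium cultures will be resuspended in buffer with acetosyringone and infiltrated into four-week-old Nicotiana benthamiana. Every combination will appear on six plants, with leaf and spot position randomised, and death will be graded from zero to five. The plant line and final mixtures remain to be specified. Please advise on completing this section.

Comments: Variation between leaves is the familiar objection to these assays, but randomising across six plants deals with it.

Less obvious is that the protein doing the detecting and the proteins executing the response would come from separate lineages. Components that have never been selected to coexist can produce an output with nothing to provoke it.

With wild-type plants, the executing proteins would be N. benthamiana's NRC helpers. A transferred sensor can activate these without an effector, so all fifty combinations could score high and bury the real interaction. Turning down the promoter may not rescue the screen. How often this happens is unknown, so let a pilot decide whether the helpers need replacing:

1. Infiltrate the sensor alone into wild-type and nrc2/3/4 plants. A sensor that is quiet and functional in wild type can stay there. If it kills only wild type, continue in the knockout.
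2. Clone the S. americanum NRCs under 35S. Test each with and without the sensor, NRC2 first, and reject any that causes death. Even a donor helper can fail this test.
3. Confirm that the chosen helper supports death with a known compatible sensor and effector.
4. Deliver sensor, helper and one effector in every test spot, starting at an OD600 of 0.2, and score at three days.
5. Accept scores only when sensor plus helper stays green and the known pair plus helper dies.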